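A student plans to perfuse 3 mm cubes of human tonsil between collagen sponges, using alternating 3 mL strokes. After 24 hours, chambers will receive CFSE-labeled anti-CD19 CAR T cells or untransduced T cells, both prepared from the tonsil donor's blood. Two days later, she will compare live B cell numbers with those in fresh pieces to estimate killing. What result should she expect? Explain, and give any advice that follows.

Model answer: A reaction against foreign tissue is the usual concern when T cells are added, but these cells and the tonsil share a donor.

More significant is that the targets sit loosely in a framework that is continually flushed. Unless something encloses them, the free components of a structure tend to disperse into the surrounding flow, whatever treatment is applied.

Here the free components are lymphocytes, and sponges enclose them poorly. Cells escape, probably because of their loose anchorage, and viability falls. She should expect fewer live B cells than in fresh tissue in both arms. Any CAR-specific loss will come on top of that background, so her planned comparison will overstate killing and may even make untransduced cells look cytotoxic.

She should omit the sponges, embed four cubes in 300 µL of 0.5% agarose at 40 °C, and perfuse once it has set. One might predict that a gel which keeps lymphocytes in would keep CAR T cells out. In fact they reach the tissue, though whether through intact gel or through gaps is unknown. She should then expect better retention and viability, sparse infiltration of a percent or two of cells at best, and measurable B cell depletion after 48 hours. She should verify entry in sections, because flow cytometry also counts surface-bound cells, and calculate killing against the embedded, untransduced control.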